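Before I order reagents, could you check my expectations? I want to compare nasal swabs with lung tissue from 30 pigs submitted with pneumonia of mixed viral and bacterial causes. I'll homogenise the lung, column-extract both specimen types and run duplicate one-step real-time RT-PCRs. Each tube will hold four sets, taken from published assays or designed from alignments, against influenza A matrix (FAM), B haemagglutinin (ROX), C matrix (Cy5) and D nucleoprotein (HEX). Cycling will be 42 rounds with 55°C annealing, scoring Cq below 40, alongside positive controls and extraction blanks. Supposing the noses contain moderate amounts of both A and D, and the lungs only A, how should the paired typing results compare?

The comparison depends on D being detectable alongside A in the swabs, and on lung extracts giving an honest D negative. The four reactions share enzyme and nucleotides, so abundant A could suppress D. That usually needs a large imbalance, roughly a thousandfold or more, with the minor target near its detection limit. Moderate amounts of both should amplify comfortably.

Lung brings much more host nucleic acid, blood and bacterial material than a swab. Column extraction removes most inhibitors if you avoid overloading it, and a delay of a cycle or two would matter only for weak positives. Annealing at 55°C may allow some off-target priming, but a signal also requires probe binding, so that background is unlikely to create a false type.

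FAM can also bleed into HEX, which could make an A-rich lung look weakly D-positive. On a calibrated instrument these dyes separate well, and an A-only positive control will show whether any signal crosses your HEX threshold.

Your expected difference should therefore appear. Nasal swabs should be positive in FAM and HEX, typing as A plus D, while lungs should be positive in FAM alone, with ROX and Cy5 negative in both. The pairs will agree for A and differ for D, reflecting where the viral RNA is, although raw Cq values from swabs and tissue are not directly comparable as loads. You can order the reagents, including single-target controls and an A plus D mixture for the first run.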